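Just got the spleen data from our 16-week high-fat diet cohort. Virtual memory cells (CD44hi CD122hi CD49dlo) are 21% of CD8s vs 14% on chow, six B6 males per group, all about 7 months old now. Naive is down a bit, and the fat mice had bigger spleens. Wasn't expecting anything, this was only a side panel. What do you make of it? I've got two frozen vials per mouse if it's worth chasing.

It's plausible and worth one vial, but I wouldn't call it expansion yet. Virtual memory cells can rise as a percentage simply because naive cells fall. Calculate cells per spleen for both subsets from your harvest counts, since a heavier spleen needn't contain more CD8s. Plot individual mice by cage too, as six males may represent only two cages.

If numbers really are higher, cytokine-driven proliferation or conversion of naive cells is my best guess. If they're flat, naive loss is likelier, and obesity does accelerate thymic involution. Also check that the CD49d gate separates equally well in both groups.

Thaw one vial per mouse, running both diets together, and stain for viability, CD3, CD8, CD44, CD62L, CD122, CD49d, Ly49 (clone 14B11), Eomes and Ki-67. Your gate also captures Ly49+ regulatory CD8s. They may not skew every comparison, so count the Ly49-positive and Ly49-negative fractions separately to see which rose. Higher Ki-67 would support ongoing proliferation, though a normal result won't exclude earlier expansion. Treat CD62L cautiously because it drops with freezing. If cells allow, culture some overnight with IL-12 and IL-18 at 10 ng/ml each, adding brefeldin A for the last four hours, and compare IFN-gamma with unstimulated wells.

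Keep the second vial. If counts or function differ, add the panel to your next cohort, with bleeds at 0, 8 and 16 weeks and thymus counts at harvest.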